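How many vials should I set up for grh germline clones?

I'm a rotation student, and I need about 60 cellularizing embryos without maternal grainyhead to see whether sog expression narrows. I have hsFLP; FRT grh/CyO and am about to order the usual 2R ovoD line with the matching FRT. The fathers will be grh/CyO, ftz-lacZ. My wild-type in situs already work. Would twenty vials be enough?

**Best answer:** No number of vials will be enough, because that ovoD chromosome is lethal over grh alleles. The likely, but unmapped, cause is an insertion in grh itself. You can confirm the lethality by crossing the balanced stocks without heat shock and looking for the expected third of non-balancer adults.

Order a 2R ubi-GFP line with your FRT instead. Cross those males to your virgins and give the larvae one to two hours at 37°C on two successive days. Mate the straight-winged virgin daughters to males without GFP, then pick out dark embryos under fluorescence before fixation. These come from mutant clones, since heterozygous germlines make all their eggs glow.

Run a pilot to size the job. If, say, a tenth are dark and you recover half at the right stage, you need to screen 60/(0.1 × 0.5) = 1,200.

Also, don't call stripeless embryos zygotic nulls. The ftz-lacZ marker can go undetected without maternal grh. If well under half stain, validate another marker or report that genotype as unknown.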